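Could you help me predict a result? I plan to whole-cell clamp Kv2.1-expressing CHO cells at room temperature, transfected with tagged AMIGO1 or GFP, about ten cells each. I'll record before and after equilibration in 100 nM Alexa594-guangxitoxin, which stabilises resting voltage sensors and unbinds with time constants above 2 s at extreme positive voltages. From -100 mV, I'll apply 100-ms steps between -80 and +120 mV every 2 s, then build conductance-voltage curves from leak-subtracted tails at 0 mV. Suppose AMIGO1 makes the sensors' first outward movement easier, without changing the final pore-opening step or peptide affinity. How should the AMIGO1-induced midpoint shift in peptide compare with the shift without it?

Let's start with what our tails measure, which is open pores. Opening requires sensor movement followed by a final concerted step. Without peptide, Kv2.1 sensors move at relatively negative voltages and the final step largely sets the conductance midpoint, so easing the first movement shows up only weakly. Guangxitoxin holds the sensors at rest, making that first movement the bottleneck. The midpoint then follows the very step AMIGO1 changes.

Could our pulses strip off peptide and mimic this? With a time constant above 2 s, 100 ms releases under 5% of bound peptide, even at the extreme. Only the last few pulses approach that, and each is followed by 1.9 s at -100 mV, favouring rebinding. That might slightly lift the top of the curves, but it is unlikely to create a substantial difference between groups. If AMIGO1 did nothing, the two curves in peptide should overlap.

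We should therefore expect a larger negative AMIGO1 shift in peptide, roughly a few millivolts without it and perhaps 10 to 25 mV with it. Both curves will move positive in peptide, but the AMIGO1 curve will move less, despite unchanged affinity. Since bound channels activate slowly, we should report these as 100-ms midpoints.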